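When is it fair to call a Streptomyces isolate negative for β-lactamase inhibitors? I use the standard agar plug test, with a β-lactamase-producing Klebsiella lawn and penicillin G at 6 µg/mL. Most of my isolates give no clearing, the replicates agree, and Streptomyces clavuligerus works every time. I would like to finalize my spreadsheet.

Wait until you have tried them at 0, 6 and 60 µg/mL side by side. Your present dose suits strong clavulanic acid producers. Weaker ones can disappear, probably because the enzyme they leave uninhibited can still handle a little penicillin. Neither consistent replicates nor a powerful control tests sensitivity to those isolates.

For each 100 mL of agar, use 0, 10 or 100 µL of a 60 mg/mL stock. The highest dose must leave an unbroken lawn, including around sterile plugs. Lower it if necessary until growth is even. Use soy agar cultures about 7–8 days old, plus other ages if you can, since production may be brief.

An isolate that clears only the two penicillin plates is a candidate. One that clears only the 60 plate is also a candidate, probably with a weaker or scarcer inhibitor. Clearing on the zero plate signals an antibiotic and leaves the inhibitor question open. Follow up hits with a nitrocefin assay.

If everything stays blank, write "not detected" with the medium, ages and doses. Evidence for 60 is thin, so include a known weak producer if you can get one.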